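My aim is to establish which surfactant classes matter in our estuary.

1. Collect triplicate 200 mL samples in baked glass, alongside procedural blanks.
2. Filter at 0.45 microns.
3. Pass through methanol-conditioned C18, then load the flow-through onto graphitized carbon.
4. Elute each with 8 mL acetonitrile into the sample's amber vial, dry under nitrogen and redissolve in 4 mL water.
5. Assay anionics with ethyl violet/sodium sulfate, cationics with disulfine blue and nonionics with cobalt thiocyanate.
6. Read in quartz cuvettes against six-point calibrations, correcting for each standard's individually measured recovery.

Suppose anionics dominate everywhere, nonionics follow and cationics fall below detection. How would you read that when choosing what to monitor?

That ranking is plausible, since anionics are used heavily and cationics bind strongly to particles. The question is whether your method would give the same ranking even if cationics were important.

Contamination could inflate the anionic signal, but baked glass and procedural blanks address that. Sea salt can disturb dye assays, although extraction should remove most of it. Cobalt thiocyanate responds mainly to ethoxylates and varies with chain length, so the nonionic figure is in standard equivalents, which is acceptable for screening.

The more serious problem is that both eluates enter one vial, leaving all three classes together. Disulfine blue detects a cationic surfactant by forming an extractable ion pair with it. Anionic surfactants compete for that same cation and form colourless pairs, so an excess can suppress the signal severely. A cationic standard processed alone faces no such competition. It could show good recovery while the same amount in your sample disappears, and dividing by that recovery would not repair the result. Strong anionic readings with no detectable cationics are therefore what you could see whether cationics were scarce or merely masked.

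Do the classes need to meet at all? The two cartridges retain surfactants differently, and the water reaches C18 first. Anionics caught there are kept away from any cationics that pass on to the carbon, until step 4 recombines them. Keeping the eluates apart should preserve that separation at little cost. It is unlikely to be complete, so each extract would still need all three assays. Cationics can also be lost on glass or on particles removed by the filter, which limits any conclusion to what you recover from the dissolved fraction, but improving that recovery would not remove the competition in the vial.

I would keep anionics on the list, treat the ranking as provisional and regard cationics as undetermined. Before choosing, repeat the sampling with each cartridge eluted into its own vial, redissolve each extract in 4 mL, assay them separately and add the amounts afterwards. Also spike a replicate of each extract with cationic standard, since poor recovery would show that a nondetect still cannot be trusted. Masking is a real risk, though how much it hides here is unknown.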